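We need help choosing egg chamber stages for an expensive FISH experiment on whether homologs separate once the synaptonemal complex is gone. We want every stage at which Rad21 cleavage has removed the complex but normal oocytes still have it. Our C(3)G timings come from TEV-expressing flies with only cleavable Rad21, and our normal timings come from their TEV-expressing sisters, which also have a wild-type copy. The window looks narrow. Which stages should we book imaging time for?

Remeasure the normal timing before booking. Those sisters lose cohesin that was already in place, which can bring disassembly forward even though the gene is haplosufficient. Your true window could be about twice as wide. Stain cleavable-only females that lack the protease, and select the stages where they retain the complex and their induced counterparts have lost it. Use them as the FISH controls too, keeping the original sisters as a partial-loss condition. Not every lab sees this effect, so verify it against protease-free flies of the sisters' genotype.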